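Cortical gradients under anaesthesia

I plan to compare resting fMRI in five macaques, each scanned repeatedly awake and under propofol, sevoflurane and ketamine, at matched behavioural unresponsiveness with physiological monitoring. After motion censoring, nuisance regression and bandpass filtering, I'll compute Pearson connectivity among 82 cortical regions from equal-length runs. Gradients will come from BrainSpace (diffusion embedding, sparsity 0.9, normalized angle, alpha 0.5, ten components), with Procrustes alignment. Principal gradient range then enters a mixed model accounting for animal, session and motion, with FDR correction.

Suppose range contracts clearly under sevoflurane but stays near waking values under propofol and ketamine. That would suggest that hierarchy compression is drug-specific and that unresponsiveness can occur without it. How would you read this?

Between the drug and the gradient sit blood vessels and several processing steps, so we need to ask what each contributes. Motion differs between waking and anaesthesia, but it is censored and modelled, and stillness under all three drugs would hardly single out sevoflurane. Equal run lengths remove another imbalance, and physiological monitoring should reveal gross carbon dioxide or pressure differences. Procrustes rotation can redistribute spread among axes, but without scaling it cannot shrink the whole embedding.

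Vascular differences could alter the size of each drug's effect, but both of your conclusions depend on two null results. Would this pipeline show contraction under propofol and ketamine if it were there? Sparsity 0.9 leaves about eight connections for each of 82 regions. A drug that mainly changes weaker links between systems, while sparing each region's strongest partners, would look much like waking. Normalized angle then maps cosine similarities of 0 and 0.5 to affinities of 0.5 and about 0.67, so unrelated and fairly similar regions end up with little contrast. Together, these steps could hide a real contraction under two drugs while letting it through under a third. Even tight intervals would not recover information discarded before the embedding.

I would withhold both claims and reanalyse every condition with two changes: a cosine kernel at sparsity 0.9 and, separately, normalized angle at sparsities 0.5 and 0.1. Sparse cosine graphs can fragment, so raise density for all scans if any does. Compare ranges only within identical settings, and report standardized effects for every variant. If propofol and ketamine then show contraction, the apparent drug specificity depends on the settings. If they stay near waking throughout, your reading becomes much stronger.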